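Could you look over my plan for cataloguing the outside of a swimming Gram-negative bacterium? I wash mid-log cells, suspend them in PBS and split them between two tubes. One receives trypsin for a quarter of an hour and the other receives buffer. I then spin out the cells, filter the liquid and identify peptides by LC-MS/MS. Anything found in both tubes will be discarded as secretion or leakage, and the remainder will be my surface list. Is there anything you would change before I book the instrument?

Change the rule for making the list. It assumes that secretion contributes equally to both tubes, but washed cells held briefly in PBS may yield almost no detectable exported protein unless trypsin is present. A soluble exported protein such as the flagellar regulator FlgM can therefore survive your subtraction without being a surface protein.

1. Treat the live cells with 2 µg/mL trypsin for 15 minutes at 37°C as a starting point, and handle the buffer tube identically.
2. Remove the cells and digest both supernatants with fresh trypsin for about 20 hours. This improves peptide yield and makes incomplete digestion an unlikely reason for absence from the control. FlgM can still be missing from that control afterwards.
3. Before comparing tubes, use existing annotation to label every hit as surface-anchored, secreted or cytoplasmic. This step matters most. Anchored proteins enriched by treatment are your surface candidates. Report secreted proteins found only with trypsin separately, as showing protease-dependent recovery.
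4. Estimate lysis in each sample from ribosomal proteins and elongation factor Tu. If a secreted protein does not rise and fall with these markers, lysis is a poor explanation for it.
5. If you need the cause, spike intact protein into a control before cell removal to measure losses, try inactivated trypsin to see whether cleavage is required, and immunoblot pellets and supernatants to follow release. These checks are sensible but unvalidated for this purpose.

Trypsin might increase export by damaging flagella, free protein associated with cells, or make peptides that survive handling better than intact proteins. The evidence is thin and comes from Salmonella, so check the pattern in independent cultures of your organism. An empty control does not prove zero secretion, and long incubations or concentrated medium will let secreted proteins accumulate there. Finally, do not call a region buried because it gives no peptides, since exposed folds can resist trypsin.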